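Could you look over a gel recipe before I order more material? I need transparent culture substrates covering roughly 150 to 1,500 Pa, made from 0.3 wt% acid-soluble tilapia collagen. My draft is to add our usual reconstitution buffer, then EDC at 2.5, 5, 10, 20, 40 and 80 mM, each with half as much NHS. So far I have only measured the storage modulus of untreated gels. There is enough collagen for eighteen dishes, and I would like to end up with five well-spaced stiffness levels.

The stiffness of these gels follows EDC predictably when the NHS:EDC molar ratio is 0.1 or less, and the response loses linearity at your 0.5. Change to 0.1 first. Do not drop NHS altogether, or you will reach only about a third of your top target.

Next, replace the doubling series, since its three lowest doses are too weak to give stable gels. Use final EDC concentrations of 22, 37, 53, 77 and 100 mM, each with one tenth as much NHS. Expect fairly even steps across your range. Higher doses level off without softening the gel.

Leave out the reconstitution buffer, which encourages cloudy fibrils. Combine ice-cold collagen at pH 3 with ice-cold crosslinkers in aqueous NaCl, keeping salt constant. Shake, spin briefly in the cold and pour promptly. Let the gels set overnight at 25 °C, then wash them in PBS six times for 40 minutes each.

Spend nine dishes first on triplicates at 22, 50 and 100 mM, measured at 37 °C after 24 hours. The recipe comes from a single collagen source, so adjust the intermediate doses to your own readings.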